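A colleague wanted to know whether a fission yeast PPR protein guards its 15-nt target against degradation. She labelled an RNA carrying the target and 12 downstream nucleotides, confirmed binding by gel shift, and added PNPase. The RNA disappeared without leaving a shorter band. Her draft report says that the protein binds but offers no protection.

That conclusion is premature. Once engaged on those 12 nucleotides, PNPase may dislodge the protein and digest straight through its target. She should repeat the test with an RNA ending 0–1 nt after the target, measuring intact RNA against a protein-only lane. BSA and nonbinding RNA controls should both show degradation. Locating the boundary is a separate job for Dis3 on a tailed substrate. Because support for this explanation is limited and varies between labs, she should check it by running both RNA designs together.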